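A ratio reports changes in its denominator as faithfully as changes in its numerator. When one face of a mouse ear is repeatedly exposed to ultraviolet light, the shaded face seems a perfect control. Yet its deeper layer loses pigment, for unknown reasons, so comparing faces exaggerates the exposed side's gain. Escaping the direct treatment does not make a reference constant.

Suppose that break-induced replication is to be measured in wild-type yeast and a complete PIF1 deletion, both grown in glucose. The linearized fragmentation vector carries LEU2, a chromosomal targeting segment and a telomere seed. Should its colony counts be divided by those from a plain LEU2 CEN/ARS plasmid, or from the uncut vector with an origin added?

The uncut vector is spared the break as the shaded skin is spared the light. It still carries telomeric DNA, however, on which Pif1 acts. If it transforms the deletion poorly, repair will be overestimated. For illustration, a fivefold repair defect would vanish if the control also fell fivefold at equal competence.

In pif1-m2 cells, which lack most nuclear Pif1, such a circle can yield no transformants, probably owing to its seed. The deletion is therefore suspect, and a pilot of both circles in both strains should show whether it behaves likewise. Choose the plain plasmid, and give portions of each preparation 100 ng of it or of linear vector. Measure wild type against that plasmid too, over at least three experiments, since a better-transforming control lowers every ratio.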